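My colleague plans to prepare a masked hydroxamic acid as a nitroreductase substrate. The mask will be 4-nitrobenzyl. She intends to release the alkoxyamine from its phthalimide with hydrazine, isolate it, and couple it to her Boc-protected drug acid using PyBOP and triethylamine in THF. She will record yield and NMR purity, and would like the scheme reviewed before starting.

Her scheme is sound. Coupling becomes doubtful when the mask is 1-methyl-2-nitroimidazol-5-ylmethyl, because experience has shown that alkoxyamine to be unstable. In that case, I would suggest making the protected hydroxamic acid and alkylating it with the chloride.

She is using nitrobenzyl, however, whose alkoxyamine survives the hydrazine step, can be isolated and couples well. Coupling also guarantees that the mask is attached through oxygen, while switching would cost her an extra step on the drug scaffold. She should go ahead as written.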